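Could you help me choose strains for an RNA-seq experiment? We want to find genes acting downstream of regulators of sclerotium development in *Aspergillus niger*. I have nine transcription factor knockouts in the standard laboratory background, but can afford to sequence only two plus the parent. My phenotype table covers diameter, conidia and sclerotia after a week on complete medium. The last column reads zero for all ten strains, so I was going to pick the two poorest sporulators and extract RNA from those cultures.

Hold the sequencing until you have rescored that column. Your parent makes essentially no sclerotia on ordinary media, so a knockout that has lost the ability looks just like it. You would be choosing on a different trait and sampling cultures that are not making the structure you care about.

1. Make inducing plates with 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 per litre. This 1% detergent medium can give sclerotia around every parental colony. The base is essential, because supplementing complete or minimal medium fails.
2. Pour the same agar without Triton to catch knockouts that form sclerotia unprompted.
3. Spread 100 µL of a 250 conidia/mL suspension per 9 cm dish. Anything from 25 to 100 spores is suitable, but sparse plates count more easily.
4. Keep everything at 30°C under the same lighting. Darkness is reasonable, though not known to be necessary.
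5. Inspect margins under a stereomicroscope on day 6, and return on day 14 to separate slow strains from nonproducers.
6. Calculate sclerotia per well-separated colony for each dish. Note density and the proportion of colonies with any sclerotia.
7. Record colony size on Triton, since a detergent-sensitive knockout could masquerade as a developmental mutant. Keep diameter and conidial yield measurements on separate detergent-free plates.
8. Do about three independent runs, comparing each knockout with the parent on the same batch. Published support is qualitative, so take expected counts and scatter from your parent. If it stays bare, try 0, 0.05, 0.1, 0.5 and 1% Triton and potato dextrose agar as well.

Sequence two knockouts that grow adequately yet consistently differ from a responding parent. Collect RNA from both induced and detergent-free cultures. The mechanism is unknown and some expression changes may simply reflect detergent exposure, so frame your conclusions around Triton-induced development.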